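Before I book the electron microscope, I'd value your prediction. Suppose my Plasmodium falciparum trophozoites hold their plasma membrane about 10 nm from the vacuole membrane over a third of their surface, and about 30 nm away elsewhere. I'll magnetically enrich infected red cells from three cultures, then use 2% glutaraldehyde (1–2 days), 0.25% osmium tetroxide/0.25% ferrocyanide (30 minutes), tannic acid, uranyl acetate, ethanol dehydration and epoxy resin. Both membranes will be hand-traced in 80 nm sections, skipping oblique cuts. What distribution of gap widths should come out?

If this experiment gave a wrong answer despite three agreeing cultures and crisp membranes, I would look first at fixation and dehydration, because every sample shares them. Glutaraldehyde does not immobilise lipids or act instantly, and ethanol shrinks tissue, so a fluid-filled gap can change reproducibly. To erase your pattern, though, processing would have to collapse the wide regions about threefold or prise most narrow ones apart. Ordinary shrinkage, roughly 10–20%, would leave them well separated. Local blistering is more plausible than wholesale rearrangement, since glutaraldehyde should crosslink proteins in the gap and osmium and uranyl acetate stabilise the membranes before dehydration. I would expect it mainly to add a tail of large gaps.

The other step to consider is reading a 10 nm gap through an 80 nm section. A tilt of just 5 degrees smears each membrane by about 7 nm, and tannic acid thickens the stained outlines. Tight stretches could therefore look fused and be rejected as oblique more often than wide ones. Skipping oblique cuts removes most of the width error, and the two membranes should be resolvable where they are truly edge-on. This could shift the proportions, but is unlikely to remove a class covering a third of the surface.

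I therefore expect a bimodal distribution, with a fairly sharp peak near 10 nm holding roughly a third of the traced length, and a broader, right-skewed peak around 25–30 nm holding the rest. Transition zones will supply some intermediate values. Sample at fixed intervals along the membrane, and state whether you measure between bilayer centres or facing surfaces, since these differ by roughly 5 nm. Book the microscope and report the widths as those of fixed, embedded cells. You would need a cryogenic comparison only to claim native distances to within a few nanometres.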